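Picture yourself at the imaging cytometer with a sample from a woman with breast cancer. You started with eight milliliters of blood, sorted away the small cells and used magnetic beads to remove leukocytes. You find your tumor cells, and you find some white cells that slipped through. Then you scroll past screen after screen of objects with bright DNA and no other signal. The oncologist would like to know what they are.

Most of you will say erythroblasts, or reach for another antibody. Both answers assume there is a cell around that DNA. But think about a bare nucleus. It's big enough to be collected, and it has no cell surface for your beads or your antibodies to recognize. These can be roughly half your background, with erythroblasts a long way behind.

So here is the step that matters most: give them a stain of their own. Use fluorescent concanavalin A, a lectin that binds mannose-containing sugars in the nuclear envelope. Run it with DRAQ5, your tumor markers, CD45/CD16, glycophorin A and CD41, and keep brightfield on.

Next, titrate it on intact cells and on nuclei you have isolated on purpose. Why? Cell surfaces bind it too, and permeabilizing opens up internal membranes. If you use fixed slides, try staining first, then make sure the two controls still separate after fixation.

Now set aside everything with a tumor marker, and ask which remaining objects have exactly one of the four stains. Lectin means bare nucleus. CD45/CD16 means leukocyte. Glycophorin A means erythroblast. An unbroken CD41 rim with the right morphology means megakaryocyte, but speckles are just attached platelets. Leave everything else unclassified, remembering that marker-negative tumor cells could be there.

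Divide each count by your eight milliliters, and separately by all DNA-positive, tumor-marker-negative events. You may well account for more than nine in ten. If you're nowhere close, check stains and thresholds before chasing rare lineages.

The evidence for these proportions is slim. Another device or a lysis step could change them, and some patients have many erythroblasts. So run healthy blood the same way, and look at your scored nuclei to see that they have no cytoplasm. Finally, tell the oncologist that the stain cannot say which cells those nuclei came from, or whether your processing released them.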